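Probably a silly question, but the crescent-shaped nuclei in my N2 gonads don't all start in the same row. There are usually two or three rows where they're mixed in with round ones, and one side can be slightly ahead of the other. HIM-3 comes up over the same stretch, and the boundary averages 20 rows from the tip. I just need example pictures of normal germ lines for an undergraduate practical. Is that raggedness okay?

Yes, that raggedness is completely normal. Germ cells don't enter meiosis in perfect synchrony, so round and crescent nuclei mingle over a few rows, and one side often leads slightly. A boundary about 20 rows from the tip, with HIM-3 appearing over the same stretch, is just what you'd expect in adult N2.

Go ahead and take your pictures. Choose intact gonads from adults about 24 hours past L4, and capture an overview plus a transition zone close-up, with DAPI and HIM-3 shown separately and merged. Single planes or thin projections show crescents best, because full projections superimpose nuclei. Mark the distal tip and add a scale bar. If the students will count rows, give them the usual rule that the transition zone starts at the first row with two or more crescents.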